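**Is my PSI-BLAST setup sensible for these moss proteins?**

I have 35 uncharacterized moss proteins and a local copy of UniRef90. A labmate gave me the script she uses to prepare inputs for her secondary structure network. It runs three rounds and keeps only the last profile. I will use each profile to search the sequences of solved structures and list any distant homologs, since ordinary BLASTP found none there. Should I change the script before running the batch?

**Best answer**

Most people would run the three rounds and search with the last profile, and for your job that is right.

There is a reason to question that recipe when the profile feeds a per-residue secondary structure predictor. Later rounds bring in distant relatives whose local structure may differ, probably blurring the description of the query. Stacking raw log-odds from rounds 1 and 2 can work better there. Reports vary between labs, so your labmate would need to check it on her own validation set.

You, however, are using the profile to find distant homologs. The diversity gained in later rounds is what makes it sensitive enough to reach them, so proceed as usual.

1. Search each protein against UniRef90 with `-num_iterations 3`. The conventional `-inclusion_ethresh 0.001` is a reasonable start.
2. Set `-max_target_seqs` to several thousand, so that close matches do not crowd out the more varied ones.
3. Write a reusable checkpoint with `-out_pssm`, since the ASCII matrix used for network inputs cannot restart a search. Add `-save_pssm_after_last_round` so that the checkpoint incorporates the third round's hits.
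4. Read the hit lists from each round. If unrelated families enter through low-complexity or coiled-coil regions, mask those regions or tighten the threshold and rerun. If a search converges early, keep the profile it ended with.
5. Search the database of solved sequences, supplying the checkpoint through `-in_pssm` in place of the query. Leave its scores as PSI-BLAST wrote them.
6. Judge each candidate by its E-value, alignment coverage and conserved positions. For borderline matches, search outward from the candidate and see whether you recover your protein's family.

Report the supported matches with their aligned ranges, because a hit may cover only one domain. You have no need to stack early profiles for any of this.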